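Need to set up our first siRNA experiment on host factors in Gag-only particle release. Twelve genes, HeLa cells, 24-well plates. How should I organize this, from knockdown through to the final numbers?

I'd reverse transfect siRNA, transfect Gag 48 hours later, and harvest 24 hours after that. First run a pilot with non-targeting siRNA and TSG101 siRNA, which should clearly reduce release if your Gag retains p6.

Start with 30,000 cells per well in 500 µL, 10 nM pooled siRNA and 1 µL RNAiMAX. Change the medium before adding about 200 ng of Rev-independent Gag plasmid. Duplicates fit on two plates, each with six genes plus non-targeting, TSG101, Gag G2A and no-Gag controls. Run three independent experiments, varying well positions, with parallel wells for viability and qPCR (aim for at least 70% knockdown).

Clarify the medium, pellet particles through 20% sucrose at 100,000 g for an hour, and lyse the cells. Measure Gag in both by fluorescent Western blot within the linear range. A p24 ELISA is faster, provided it recognizes unprocessed Gag, and Gag-NanoLuc is better if you plan to scale up.

Calculate release as particle Gag divided by particle plus cellular Gag, correcting for the fractions loaded. Normalize to each plate's non-targeting control and analyze log ratios, with experiments as replicates and Dunnett's correction.

Follow up consistent twofold changes with two individual siRNAs and ideally a rescue. Check cellular Gag and viability beside every ratio, since sick cells make convincing false hits.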